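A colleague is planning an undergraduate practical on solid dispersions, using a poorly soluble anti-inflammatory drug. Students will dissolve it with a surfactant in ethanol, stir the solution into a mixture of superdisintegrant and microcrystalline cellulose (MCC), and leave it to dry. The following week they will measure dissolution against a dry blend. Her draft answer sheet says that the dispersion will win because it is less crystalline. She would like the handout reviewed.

The answer sheet promises too much, since low crystallinity does not ensure quick release. Ezetimibe dried with surfactant, croscarmellose and MCC can be mostly amorphous and still lose to a dry blend. Holding the MCC back until after drying doubles its early release.

Does the cellulose form a matrix around ezetimibe that is slow to let it go? That is my best guess, ahead of slightly greater crystallinity or slower granule breakup.

Would the class's drug suffer too? It could, although findings vary between labs, and cannabidiol benefits from being dried onto MCC with silica.

Before term, she should make three powders. For the first, she should load the superdisintegrant alone, dry it, sieve it and then mix in MCC. For the second, she should dry the same ingredients together and collect the same sieve fraction. The third is the dry blend. Triplicate dissolution readings at 10 and 45 minutes will rank them.

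I recommend writing the practical around the first powder, and restoring her original only if it proves at least as quick.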